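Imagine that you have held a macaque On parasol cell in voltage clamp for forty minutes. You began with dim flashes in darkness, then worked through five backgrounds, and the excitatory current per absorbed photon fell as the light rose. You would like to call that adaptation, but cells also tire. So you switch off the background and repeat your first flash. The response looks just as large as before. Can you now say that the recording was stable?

You cannot, because two changes may have canceled. In darkness, the circuit suppresses weak responses, making gain nonlinear and slightly submaximal. Light exposure appears to loosen that suppression, even with negligible bleaching, so a fading cell can look unchanged. We don't know how long recovery takes.

Take all your dark data before any background. Then immediately deliver a fixed weak flash on about 0.05 isomerizations per rod per second, where responses scale linearly. Repeat that after every background, and discard stretches where its gain stays shifted beyond trial-to-trial uncertainty.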